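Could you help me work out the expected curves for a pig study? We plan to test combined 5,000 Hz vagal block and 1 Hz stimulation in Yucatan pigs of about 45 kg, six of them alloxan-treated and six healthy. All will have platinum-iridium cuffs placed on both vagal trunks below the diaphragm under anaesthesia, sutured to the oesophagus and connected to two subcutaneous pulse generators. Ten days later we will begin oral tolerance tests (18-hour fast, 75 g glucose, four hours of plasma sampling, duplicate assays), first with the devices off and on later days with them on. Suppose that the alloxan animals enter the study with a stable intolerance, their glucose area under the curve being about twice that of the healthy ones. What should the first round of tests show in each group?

My first question is whether a pig with silent cuffs is metabolically the same as it was before surgery. Dissecting around the vagal trunks could bruise them, slowing gastric emptying or blunting early insulin release, and postoperative inflammation could add insulin resistance. To erase a twofold gap, though, these effects would have to be large and fall mainly on one group. Both groups get the same operation, the nerves remain in continuity, and ten days should clear most of the surgical stress. A well-fitted cuff carrying no current should not block conduction, so I would expect at most a modest change in the timing or height of the peak. Persistent vomiting, poor appetite or wound infection would make me doubt an individual animal.

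I also wonder whether the alloxan animals could recover enough to narrow the gap. That can happen after partial beta-cell loss, but their intolerance is stipulated to be stable, and ten days is short for substantial recovery. The load, about 1.7 g/kg, is ample to expose their limited insulin reserve.

So I expect the first, devices-off round to reproduce the entry difference, with the alloxan area under the curve still about twice the healthy one when calculated the same way. As rough estimates, the healthy pigs should start at 60 to 85 mg/dL, rise modestly to 100 to 140 mg/dL at 30 to 60 minutes, and return near baseline by about two hours. The alloxan pigs should start at normal or moderately raised levels, peak higher and later, perhaps at 200 to 300 mg/dL around 60 to 120 minutes, and decline slowly over the remaining hours. If insulin is measured, their early response should be blunted. These curves will be the appropriate baseline for the later devices-on tests.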